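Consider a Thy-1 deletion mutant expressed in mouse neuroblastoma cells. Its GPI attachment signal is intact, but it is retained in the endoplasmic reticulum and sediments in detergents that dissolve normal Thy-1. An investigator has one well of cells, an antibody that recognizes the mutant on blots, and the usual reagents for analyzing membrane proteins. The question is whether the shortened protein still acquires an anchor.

The telling detail is the sedimentation, which suggests aggregation. In a native Triton X-114 separation, part of such a protein can remain aqueous and be mistaken for an anchorless form. The likely explanation, still unproven, is that neighboring molecules shield the lipid.

The order of operations is therefore decisive. First, expose 120 µL of cleared lysate in 2% Triton X-114 to 120 µL of 6 M guanidine hydrochloride for 45 minutes. Second, add 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS, and separate at 37°C. Digestion with phosphatidylinositol-specific phospholipase C must wait, as the 0.5 M denaturant now present can block it. Third, replace the aqueous phase with 550 µL of the 0.1% buffer and chill, lowering guanidine roughly twelvefold. Finally, digest with 8 U enzyme for 2.5 hours at room temperature, alongside an untreated duplicate, and repartition.

A weakened detergent band demonstrates cleavage, and slightly slower migration supports it. An unchanged band is interpretable only if an endogenous anchored protein has shifted.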